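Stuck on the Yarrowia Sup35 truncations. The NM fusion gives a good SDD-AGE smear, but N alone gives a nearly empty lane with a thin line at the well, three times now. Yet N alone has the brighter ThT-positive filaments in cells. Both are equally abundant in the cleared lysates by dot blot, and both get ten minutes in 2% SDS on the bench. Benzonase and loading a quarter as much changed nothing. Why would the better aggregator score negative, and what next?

Most likely N does form SDS-resistant polymers, but they're too big to enter the gel unheated. The charged M domain helps keep fibrils apart and, in Saccharomyces, helps Hsp104 fragment them. Without it, you'd expect longer, bundled filaments, which fits the bright ThT and the line at the well. Material stuck there washes out or transfers badly, so the lane looks empty. SDS-sensitive aggregates would have given a strong monomer band, and your tests already argue against nucleic acid and overloading.

I'd try boiling next. It dissolves familiar yeast prions, but a divergent prion domain can partly survive and only then give a smear, probably because heat breaks up the largest assemblies. To see whether yours does, split the N and NM samples in SDS, boil half for about seven minutes and leave half on the bench. Run them side by side on SDD-AGE and include the wells in the transfer. Add a soluble control and a Saccharomyces [PSI+] lysate, which should collapse to monomer if heating was adequate. With your ThT staining, a smear in either N lane supports amyloid, even without collapse to monomer.

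If N stays in the well, sonicate. Split the cleared N lysate and give it zero, 5, 15 and 45 seconds total of low-power probe pulses on ice, before adding SDS so it doesn't foam. Then treat as usual and run on 1% to 1.2% agarose, with NM handled identically. A smear that moves down with increasing sonication confirms the size problem, though after either treatment it will no longer reflect polymer size in cells.

Also run boiled and unboiled samples on ordinary SDS-PAGE and blot with the stacking gel attached. Resistant polymer should stay at the top unboiled, but may release little monomer after boiling. If it remains stuck, dissolve pelleted material in concentrated formic acid, dry it and rerun.

That gel also tests the less likely explanation, which is that N dissolves in SDS and you're losing the monomer. If unboiled N gives a strong monomer band, shorten the agarose run and use a 0.2 µm membrane, since a small protein can run off, diffuse or be poorly retained. In that case, the filaments really are less resistant than those of NM.

If neither boiling nor sonication produces a smear, fall back on a filter trap using 0.2 µm cellulose acetate, with serial dilutions of SDS-treated lysate and a nonaggregating control. Large size helps in that assay. For now, record N as unresolved, and check the wells and a boiled aliquot for any other truncations you've scored negative.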